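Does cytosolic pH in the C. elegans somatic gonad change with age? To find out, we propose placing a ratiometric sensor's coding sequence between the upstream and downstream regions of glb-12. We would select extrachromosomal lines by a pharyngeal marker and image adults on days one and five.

A ratio requires sensor in the gonad. Expression there from glb-12 flanks requires native introns, which this design discards, so marker-positive worms would leave us nothing to measure. The introns also work when supplied separately, so recloning is unnecessary.

Amplify three genomic products: intron 1, introns 2 and 3 together, and intron 4. Co-inject each at 2 ng/µL with the linear sensor PCR product at 50 ng/µL. Compare against fragment-free injections at equal total DNA, scoring about ten animals in each of three lines per mix. We will age the supplemented lines whose gonads fluoresce.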